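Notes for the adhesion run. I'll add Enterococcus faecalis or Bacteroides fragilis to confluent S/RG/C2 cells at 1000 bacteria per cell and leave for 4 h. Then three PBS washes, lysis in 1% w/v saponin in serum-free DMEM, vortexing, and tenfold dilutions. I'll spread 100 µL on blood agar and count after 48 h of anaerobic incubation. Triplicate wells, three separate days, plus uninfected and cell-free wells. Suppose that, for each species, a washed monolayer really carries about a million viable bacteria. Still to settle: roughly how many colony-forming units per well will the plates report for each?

The plate count equals the viable load only if bacteria survive harvesting and each forms a separate colony. Losses need not cancel between these species, since one is an oxygen-tolerant Gram-positive coccus and the other a Gram-negative anaerobe. Nor would they cancel against an inoculum that never underwent lysis.

Saponin could in principle kill bacteria along with the host cells. However, it disrupts membranes mainly by complexing with cholesterol, on which neither species' membrane depends. Both also tolerate bile, a harsher detergent challenge. Changing the order of magnitude would take about 90% killing, which is implausible for a brief exposure to 1% saponin followed by dilution.

Oxygen during washing and plating would selectively penalise B. fragilis. This is an unusually aerotolerant anaerobe, though, with catalase and superoxide dismutase, and it survives hours in air. Ordinary bench handling should cost little, and E. faecalis grows well on anaerobic blood agar.

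Finally, E. faecalis forms pairs and short chains, and either species may remain clustered on debris. Vortexing disperses loose clumps but not every pair, so colonies may undercount individual cells by roughly twofold. That matters only for interpreting small differences between species.

The plates should therefore report roughly 10^6 CFU per well for each species, perhaps somewhat fewer for E. faecalis. With 1 mL of lysate, spreading 100 µL of the 10^-3 dilution should give about 100 colonies. This represents attached and internalised bacteria together.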